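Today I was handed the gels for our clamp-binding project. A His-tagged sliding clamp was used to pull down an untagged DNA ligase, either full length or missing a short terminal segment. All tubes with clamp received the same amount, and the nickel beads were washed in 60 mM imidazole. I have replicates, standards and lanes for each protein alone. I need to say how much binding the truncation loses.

A quick ligase-to-clamp ratio could understate the loss. If bound ligase helps the clamp survive those washes, the better binder gets divided by more clamp. I don't know whether this pair does that, so I'll compare clamp recovery with the clamp-only lanes across replicates. Only if ligase makes no difference will I normalize to it.

Otherwise, I'll rely on the fixed input, subtract each ligase's no-clamp background in pmol, and divide truncated by full length at equal doses. Recovered clamp gets its own panel beside that semiquantitative result.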